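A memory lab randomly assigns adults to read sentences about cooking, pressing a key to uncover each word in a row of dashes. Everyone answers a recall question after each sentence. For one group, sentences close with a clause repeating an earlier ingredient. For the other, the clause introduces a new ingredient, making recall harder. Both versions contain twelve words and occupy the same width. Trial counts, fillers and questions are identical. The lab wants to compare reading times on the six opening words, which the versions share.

**When would such a comparison mislead?**

It misleads when one version is longer. Lengthening a sentence can cut reading times on unchanged words by about a quarter, even when most additions follow them and recall becomes harder.

**Does that apply here?**

No. Both groups read twelve words spanning the same width, so total length cannot explain a difference.

**How should the lab proceed?**

It should make the usual comparison. On the opening words, fit log(RT) ~ ending + (1 | participant) + (1 | item), with supported random slopes, and interpret the ending coefficient directly.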